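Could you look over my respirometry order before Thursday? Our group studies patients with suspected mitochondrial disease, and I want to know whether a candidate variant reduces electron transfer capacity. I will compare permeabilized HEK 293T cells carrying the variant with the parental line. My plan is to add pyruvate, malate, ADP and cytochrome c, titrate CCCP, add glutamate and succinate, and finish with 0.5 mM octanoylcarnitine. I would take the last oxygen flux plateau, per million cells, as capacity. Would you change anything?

Your order is suitable. The step I looked at twice was octanoylcarnitine after CCCP, because in permeabilized human platelets and peripheral blood mononuclear cells that addition may lower oxygen flux, leaving a final plateau that understates capacity. With those samples I would omit it and assess fatty acid oxidation in a separate, ADP-stimulated chamber.

You are using HEK 293T cells, however, and the late addition remains appropriate there. It is not known to inhibit their uncoupled respiration on NADH-linked substrates plus succinate. It does not stimulate that respiration either, so a level trace after the injection is what you should expect.

On Thursday, give each line 5 mM pyruvate, 2 mM malate, 1 mM ADP and 10 µM cytochrome c. Add CCCP in small steps until the flux stops rising, and follow with 10 mM glutamate and 10 mM succinate. Then inject your 0.5 mM octanoylcarnitine, let the signal settle, and compare the final plateaus of the variant and parental cells just as you proposed.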